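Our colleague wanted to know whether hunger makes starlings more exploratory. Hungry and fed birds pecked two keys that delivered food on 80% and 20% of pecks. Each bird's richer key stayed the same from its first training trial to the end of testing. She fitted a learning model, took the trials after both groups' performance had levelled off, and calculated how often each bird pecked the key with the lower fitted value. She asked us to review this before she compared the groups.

The analysis is suitable, and she can go ahead.

This score becomes misleading when two options exchange payoffs after one has long been preferred. Fitted values then adjust quickly, while the habit of choosing the former favourite can last for dozens of trials. Those habitual choices count as lower-valued, so a more persistent animal looks more exploratory.

Her starlings never experienced such an exchange. Because the richer key stayed the same, the key a bird has practised most by the plateau is also the one it values most. Pecking the other key goes against both habit and value, and there is no outdated favourite to inflate the count.

For each bird, she should divide the number of lower-valued pecks by the number of plateau trials, using the values as they stood just before each peck. She can then compare hungry and fed birds, treating the bird as the unit of replication, and report the difference with a confidence interval. Reading it as a difference in exploration, in the usual sense of departing from the better option, is reasonable.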